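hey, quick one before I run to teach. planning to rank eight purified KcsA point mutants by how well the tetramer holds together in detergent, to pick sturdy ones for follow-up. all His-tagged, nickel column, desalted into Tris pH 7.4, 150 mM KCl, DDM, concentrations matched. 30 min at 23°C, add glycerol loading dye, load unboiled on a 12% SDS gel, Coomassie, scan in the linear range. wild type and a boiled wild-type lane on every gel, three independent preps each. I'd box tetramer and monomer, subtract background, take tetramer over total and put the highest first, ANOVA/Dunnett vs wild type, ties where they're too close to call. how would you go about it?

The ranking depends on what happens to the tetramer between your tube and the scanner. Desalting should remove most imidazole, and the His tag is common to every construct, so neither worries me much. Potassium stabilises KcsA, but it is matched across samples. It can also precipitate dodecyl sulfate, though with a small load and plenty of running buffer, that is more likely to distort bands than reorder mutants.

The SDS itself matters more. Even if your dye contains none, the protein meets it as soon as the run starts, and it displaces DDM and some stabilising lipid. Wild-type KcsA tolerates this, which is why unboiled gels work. A mutant that falls apart under the same treatment is less robust, and that is what you want to screen out. Several good ones may tie with wild type, but any of those would serve as a sturdy candidate.

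Could a strong oligomer band ever point the wrong way? It can when it stands in for activity and the healthy protein mostly dissociates on the gel. Some inactive human G6PD variants persist as a distorted dimer, for example, though results vary between labs and that needs checking against wild type wherever it is suspected. Your protein is KcsA, whose normal folded tetramer is the species that survives, and your stated aim is how well it holds together. The unboiled and boiled wild-type lanes will confirm that behaviour on every gel, while matched concentrations, linear scanning and three preps make the fractions comparable.

I would go ahead as planned. Rank by tetramer over total, highest first, and leave the close calls tied.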